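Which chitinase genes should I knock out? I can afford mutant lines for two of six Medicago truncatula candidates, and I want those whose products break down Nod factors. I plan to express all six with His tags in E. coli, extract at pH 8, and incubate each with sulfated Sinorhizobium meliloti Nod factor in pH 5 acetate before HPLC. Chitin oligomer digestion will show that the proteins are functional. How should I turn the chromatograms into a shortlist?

Best answer: Before dropping any gene, compare two preparations of its enzyme at both pH 5 and pH 7. Your planned conditions can show no Nod factor cleavage by a capable enzyme, MtCHIT5b included, even while it digests chitin oligomers.

Divide one pellet. Purify half as planned and half on nickel resin at pH 7.5. To the latter eluate, containing 600 mM imidazole, immediately add one eluate volume of glycerol and 0.47 eluate volumes of 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Use it fresh to be safe. Incubate each preparation at 0.25 µg/mL with 60 µM Nod factor for 12 hours at 37 °C, in pH 5 acetate and pH 7 phosphate. Include empty-vector and oligomer controls, and confirm products by mass spectrometry.

If a change uncovers cleavage, adopt it for the screen. If your routine does equally well, keep it. If everything is blank, try more enzyme, other Nod factors and MtNFH1 as a positive control before striking that gene off. Choose your two knockouts from the confirmed cleavers.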